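A strong polymer band in washed cellulose looks like proof of abundant grafting. However, crosslinked polymer particles can be caught inside the cellulose as it precipitates, and infrared light registers attached and trapped polymer alike. A measurement that responds to two things overstates whichever one it is said to measure.

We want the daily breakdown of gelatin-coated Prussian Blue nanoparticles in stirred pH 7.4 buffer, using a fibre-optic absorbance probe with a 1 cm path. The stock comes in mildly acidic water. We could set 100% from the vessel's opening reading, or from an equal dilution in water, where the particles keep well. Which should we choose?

The second choice spans a change of medium as well as time, so effects of both would be counted as breakdown.

| | Cellulose | Nanoparticles |
|---|---|---|
| Measured | Polymer band | Absorbance decrease |
| Wanted | Grafting | Breakdown |
| Also counted | Trapped particles | Any pH effect |
| Separated by | Spinning and filtering first | Timing |

For albumin-coated Prussian Blue, entering pH 7.4 moves the band to shorter wavelengths and lowers it roughly 20% within seconds. This is a reversible equilibrium, whereas decomposition takes hours. Gelatin-coated particles may well do likewise, which a prompt comparison of water and buffer spectra should reveal.

Choose the opening reading. Blank the probe in buffer at the assay temperature, add stock, mix, and record 100% within a minute. Hold wavelength and pH constant, and keep the water dilution only as a separate stability control.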